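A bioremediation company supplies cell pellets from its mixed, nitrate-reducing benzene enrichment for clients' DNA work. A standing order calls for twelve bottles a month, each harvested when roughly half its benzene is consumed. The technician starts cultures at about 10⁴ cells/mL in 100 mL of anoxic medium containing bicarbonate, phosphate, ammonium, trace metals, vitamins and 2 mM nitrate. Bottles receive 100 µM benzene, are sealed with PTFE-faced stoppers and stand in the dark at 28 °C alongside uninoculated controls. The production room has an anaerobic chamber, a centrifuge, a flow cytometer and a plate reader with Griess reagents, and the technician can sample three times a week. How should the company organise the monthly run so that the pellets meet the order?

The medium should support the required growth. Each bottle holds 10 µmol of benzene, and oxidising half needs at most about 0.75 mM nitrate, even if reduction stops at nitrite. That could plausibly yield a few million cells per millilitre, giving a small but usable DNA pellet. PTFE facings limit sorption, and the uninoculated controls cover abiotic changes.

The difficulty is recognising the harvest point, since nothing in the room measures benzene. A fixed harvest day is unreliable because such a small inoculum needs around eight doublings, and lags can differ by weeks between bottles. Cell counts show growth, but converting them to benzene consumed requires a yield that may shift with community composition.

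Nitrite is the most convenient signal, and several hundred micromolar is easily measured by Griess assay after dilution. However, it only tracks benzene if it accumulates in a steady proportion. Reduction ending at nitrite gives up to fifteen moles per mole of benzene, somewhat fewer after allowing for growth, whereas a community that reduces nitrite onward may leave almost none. The opposite error also needs considering: could nitrite appear without any benzene being used? Most members of a mixed culture may live on something else, and the vitamins are organic too.

They look too dilute to matter, and only experimental evidence, so far limited, suggests otherwise. Cells can multiply and nitrite can reach roughly half a millimolar while benzene remains untouched, apparently at the vitamins' expense. Nitrite then rises more slowly once degradation starts. A calculated threshold could thus select bottles that have consumed nothing, and cell counts would seem to agree. A few inoculated, benzene-free bottles would reveal that background here.

The company should arrange quick-turnaround gas chromatography and harvest each bottle when its own benzene is about half that in the uninoculated controls. The technician can use the first rise in nitrite as the cue to begin sending sealed samples. Bottles should be started weekly, with spares for those that stall, and pellets frozen towards the monthly twelve.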